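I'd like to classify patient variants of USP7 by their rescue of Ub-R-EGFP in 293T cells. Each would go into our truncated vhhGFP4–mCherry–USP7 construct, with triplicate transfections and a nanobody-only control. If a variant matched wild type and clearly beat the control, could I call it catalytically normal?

Your comparison changes both what is positioned at the target and what it can do there. Effects of placement then get credited to function. An extra antibiotic gene cluster in Streptomyces seems to boost yield through copy number, yet simply relocating the single copy can match it, possibly through better expression.

Here, even a broken variant gets positioned on the reporter, so you could pass it as normal. With unmodified vhhGFP4, catalytically dead USP7 beats nanobody alone and approaches wild type, perhaps through shielding. Even potent inhibitors barely register.

Put R35Q in the nanobody, which loosens binding enough to make rescue depend on catalysis while still recruiting. Then score every variant between wild-type and dead USP7 on that same tether, at matched mCherry.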